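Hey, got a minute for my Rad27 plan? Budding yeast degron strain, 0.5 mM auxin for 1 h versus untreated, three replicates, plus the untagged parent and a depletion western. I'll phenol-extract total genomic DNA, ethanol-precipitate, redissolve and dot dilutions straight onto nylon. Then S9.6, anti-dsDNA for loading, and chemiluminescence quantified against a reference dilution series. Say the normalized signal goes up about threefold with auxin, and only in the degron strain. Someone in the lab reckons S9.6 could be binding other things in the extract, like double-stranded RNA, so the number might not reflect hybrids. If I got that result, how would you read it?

Your labmate is right about the chemistry. S9.6 binds double-stranded RNA, although more weakly than hybrids, and phenol extraction followed by ethanol precipitation retains RNA. Many lab yeast strains also carry the double-stranded RNA element L-A. With no nuclease step, a sizeable part of your baseline could be RNA, and anti-dsDNA normalization won't correct for it.

Creating your increase is harder, though. If RNA supplied half the untreated signal, it would have to rise fivefold relative to DNA to triple the total by itself. That would have to happen within an hour and only when Rad27 is removed, since the parent shows no auxin response. Rad27 loss has no obvious route to that, and an hour of altered cell-cycle progression should change the RNA-to-DNA ratio only modestly. Variable RNA carryover could affect individual preps, but shouldn't consistently pick out the treated degron cultures. Rad27 does have a direct link to hybrids, because it processes RNA-primed Okazaki fragments, and its loss leaves flaps and nicks that could favour hybrid formation.

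A steady RNA background would actually shrink the apparent effect. In that same half-background example, a threefold rise in total signal would mean a fivefold rise in hybrids. Your reference dilutions correct for detection nonlinearity, but can't separate those contributions.

I'd read the result as a probable real increase in hybrids after Rad27 depletion, and report it as a threefold increase in S9.6 signal. Before putting a number on hybrids themselves, split each extract into mock, RNase H, RNase III and double-digest portions. I expect the induced signal to survive RNase III and disappear with RNase H, and the RNase H-sensitive portion is what you should quantify. If the increase resisted RNase H while a control hybrid was digested, your labmate's reading would win. The blot won't tell you whether the hybrids are R-loops or retained primers.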